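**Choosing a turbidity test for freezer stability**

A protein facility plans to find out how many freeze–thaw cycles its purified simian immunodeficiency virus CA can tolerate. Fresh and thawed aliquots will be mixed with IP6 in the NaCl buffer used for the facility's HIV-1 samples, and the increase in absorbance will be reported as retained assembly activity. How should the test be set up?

**Risk:** An unsuitable buffer can make undamaged protein appear inactive. HIV-2 GL-AN CA with IP6, for instance, barely assembles in NaCl but starts within minutes in molar glutamate. That contrast varies between laboratories and may not extend to simian CA, so check it with fresh material first.

**Procedure:** Begin with the HIV-2 conditions as a trial: 1 M potassium glutamate, 1 mM IP6, 50 mM potassium HEPES at pH 7.0 and 200 µM CA, kept at 37 °C for an hour. In parallel, substitute 1 M sodium glutamate, 1 M NaCl and 3 M NaCl. Hold pH steady, since the HIV-2 protein turns mostly to spheres in glutamate below 7. Monitor at 350 nm and verify particles by electron microscopy. Image thawed samples later as well, because aggregated protein also raises absorbance.

**Action:** If fresh protein fails everywhere, investigate the purification and other buffers. If NaCl performs as well as glutamate, retain it. If only glutamate yields ordered particles, run the freeze–thaw series in glutamate.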